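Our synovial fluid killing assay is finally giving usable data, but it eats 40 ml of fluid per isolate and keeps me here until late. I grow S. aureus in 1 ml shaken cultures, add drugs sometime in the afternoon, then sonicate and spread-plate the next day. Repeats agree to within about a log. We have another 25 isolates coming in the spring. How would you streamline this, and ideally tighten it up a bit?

I'd move to 96-well plates and fix the time between inoculation and dosing. S. aureus aggregates in synovial fluid and becomes more tolerant over hours, so "sometime in the afternoon" could explain much of your scatter.

Try 150 µl cultures in round-bottom plates with a breathable seal, humidified and shaken at 37 °C, with buffer in the outer wells. Your current layout would then use about 6 ml per isolate. Aggregation depends on vessel and mixing, so first compare two or three isolates against your 1 ml method. If they disagree, try 300 µl in deep wells.

Choose the interval by the aggregate size you want. From 10⁵ CFU/ml, expect microscopic aggregates at about 6 hours and visible clumps by about 9, but timing varies between labs, so check each isolate in your plates. Both occur in infected joints, so compare them on a few isolates before generalising about a drug.

For visible clumps, inoculate at a standard density at 4 pm, dose at 10 am and harvest at 10 the next morning. Expect less killing than with younger cultures. If continuity with your existing data matters more, inoculate at 9 and dose at your typical interval, held to within 15 minutes. Either way, add drugs by multichannel from a prepared 20-fold stock plate.

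Incomplete dispersal is the other likely source of noise. Harvest whole wells, since subsampling clumps is unreliable, and digest before sonicating. Proteinase K at around 100 µg/ml for 30 minutes at 37 °C is a reasonable start, once you've checked that it breaks up clumps without lowering viability. Then dilute by multichannel and spot 10 µl in triplicate, fitting a series on one plate. For low counts, wash out the drug and spread-plate.

Before spring, pool and freeze enough fluid in single-use aliquots, about 200 ml if your 40 ml includes repeats. Run three separate days per isolate, each with a reference strain, untreated wells and counts at dosing. Agreement within half a log is a realistic target.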